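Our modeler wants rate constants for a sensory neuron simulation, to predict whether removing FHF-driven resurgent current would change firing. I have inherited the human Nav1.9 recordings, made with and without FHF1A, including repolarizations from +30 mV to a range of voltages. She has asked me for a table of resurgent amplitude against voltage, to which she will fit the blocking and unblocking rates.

Her prediction depends on which current I tabulate. True resurgence crests roughly 2 ms into repolarization. The sustained current building over tens of milliseconds is FHF-independent, probably window current, and including it would make her simulated removal delete current that should remain. Using it as my zero would instead shrink the resurgence. I will take leak-subtracted peaks from a fixed early span, between the FHF-free tail and the buildup, and divide by peak transient current near −30 mV. Late amplitudes get their own column, for checking against her activation and availability overlap.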